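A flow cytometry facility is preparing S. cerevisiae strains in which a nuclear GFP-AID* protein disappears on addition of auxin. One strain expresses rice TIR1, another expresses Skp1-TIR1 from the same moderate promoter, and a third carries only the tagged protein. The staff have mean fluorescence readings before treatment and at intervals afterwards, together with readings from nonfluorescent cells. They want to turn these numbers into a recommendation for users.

Steady fluorescence reflects a balance between synthesis and removal, and a receptor can contribute to removal before auxin arrives. Let s be synthesis, g ordinary turnover plus dilution, and b auxin-independent degradation through the receptor. After background subtraction, F(no receptor) = s/g and F(receptor) = s/(g + b). Therefore:

leak = 1 − F(receptor)/F(no receptor) = b/(g + b).

Auxin adds a rate a, so the signal approaches a lower plateau at rate g + b + a. Dividing by F(0) displays that decline but hides the earlier loss, so both measurements are needed.

It is natural to assume that attaching Skp1 raises a and b by helping ligase assembly, especially given its benefit in fission yeast. In budding yeast, both can fall. Plain TIR1 clears nuclear reporter in tens of minutes but costs roughly a third of the baseline. The fusion preserves the baseline but takes around two hours.

Calculate leak, follow F(t)/F(0) in all three strains after adding 1 mM NAA, and recommend the least leaky receptor that meets each user's deadline. Evidence beyond reporters is thin, so repeat this for real targets.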